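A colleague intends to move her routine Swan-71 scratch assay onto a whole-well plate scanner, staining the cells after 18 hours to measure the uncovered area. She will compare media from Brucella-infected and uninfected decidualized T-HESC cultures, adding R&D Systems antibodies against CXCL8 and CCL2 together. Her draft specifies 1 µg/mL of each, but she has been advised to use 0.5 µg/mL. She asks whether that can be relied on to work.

Review: Yes. The lower dose restores scratch closure with these cells, media and antibodies, and the scanner changes only how the gap is measured. Her drafted dose gives no rescue and also slows cells in control medium, which would invite her to reject two chemokines that matter.

She should mix both antibodies into each medium at 0.5 µg/mL apiece, wait one hour, and keep them present throughout. Both media also need antibody-free wells and isotypes at the same total concentration. Approve the amended plan, with unblocked control medium as the standard for recovery.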